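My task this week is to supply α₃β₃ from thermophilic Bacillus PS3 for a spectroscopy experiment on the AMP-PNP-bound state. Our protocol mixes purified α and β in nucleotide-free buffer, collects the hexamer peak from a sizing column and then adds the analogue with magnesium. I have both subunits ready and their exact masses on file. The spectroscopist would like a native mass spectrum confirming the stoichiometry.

Does the choice of analogue threaten assembly here? It could if ring formation depended on nucleotide, because AMP-PNP can then fail to support the third αβ pair. Labs disagree on how widely that happens, so I would check such an enzyme with several nucleotides. But these thermophilic subunits form their hexamer without any, before the analogue goes in. I have no reason to screen alternatives. I'll follow our protocol, acquire a gentle spectrum of the final sample, check it against 3[M(α) + M(β)] plus bound ligand, and hand it over.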